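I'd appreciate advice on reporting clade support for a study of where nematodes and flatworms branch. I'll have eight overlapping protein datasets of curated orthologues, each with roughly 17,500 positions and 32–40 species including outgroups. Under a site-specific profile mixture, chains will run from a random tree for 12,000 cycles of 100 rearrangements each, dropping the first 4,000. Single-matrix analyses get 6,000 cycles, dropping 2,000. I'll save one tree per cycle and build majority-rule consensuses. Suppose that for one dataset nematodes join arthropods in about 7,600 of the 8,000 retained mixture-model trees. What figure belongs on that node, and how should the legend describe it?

We have 7,600 out of 8,000 trees, or 0.95, which estimates a posterior probability provided the chain has forgotten its starting point.

Could it be stuck? We discard 400,000 attempted rearrangements and sample across another 800,000, which is substantial for 40 species or fewer. The 400 dissenting trees, if scattered through the run, show that the chain moves between placements. Mixtures can still mix slowly, so we should compare a second independent chain. Overlapping datasets can't replace that check, because they differ in data while sharing biases. Correlation between trees mostly costs precision: even 200 effective samples would give a standard error of roughly 0.015.

Would errors cancel against the single-matrix run? Not necessarily, since the models handle long branches differently, so each value needs its own model label. Their different chain lengths affect precision without changing the scale.

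We put 0.95 on the node. The legend can read: "Majority-rule consensus under the site-specific profile mixture model. Node values are Bayesian posterior probabilities, estimated as clade frequencies among 8,000 trees sampled once per cycle after discarding the first 4,000 of 12,000 cycles." We name the dataset and add the between-chain agreement once measured. The value is conditional on that alignment, model and priors, and is not a bootstrap percentage.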